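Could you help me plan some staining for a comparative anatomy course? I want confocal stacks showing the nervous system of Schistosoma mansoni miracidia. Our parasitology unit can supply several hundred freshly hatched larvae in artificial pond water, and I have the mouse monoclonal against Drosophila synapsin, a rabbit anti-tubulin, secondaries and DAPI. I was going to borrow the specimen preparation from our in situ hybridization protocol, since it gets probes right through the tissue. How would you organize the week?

The most important change is to leave out Proteinase K, which in situ preparations commonly include. It impairs synapsin staining, probably by digesting the epitope. In cercariae, even a brief treatment often removes neural tubulin labeling while flame cells stay bright, so an attractive specimen can lack visible nerves. Longer fixation followed by detergent works for synapsin in miracidia as well, and your most sensitive target should govern the co-stain.

1. On the first day, mix the larvae vigorously with an equal volume of 8% formaldehyde in artificial pond water. Let them fix for a full 2 hours.
2. Rinse in PBSTx, which is PBS containing 0.3% Triton X-100. Collect the larvae by settling or by spinning for a few seconds.
3. Give them 20 minutes in 1% SDS in PBS. I would work at room temperature, because cold SDS precipitates.
4. Rinse in PBSTx, then block for about 2 hours in PBSTx containing 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
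5. Leave them in the primaries overnight at 4 °C.
6. On the second day, wash for more than 2 hours and add fluorescent secondaries at 1:400–1:500 for another night at 4 °C.
7. On the third day, wash, counterstain with DAPI and mount. Look for synapsin-positive neuropil surrounded by nuclei, whatever the cilia look like.

If synapsin is dim, resist adding enzyme and try amplification on another aliquot. After the primary and its wash, use peroxidase-conjugated anti-mouse secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop with fluorescein tyramide at 1:50.

Support for this recipe is qualitative, and the separate contributions of fixation and SDS are unknown, so keep both. To learn what your rabbit antibody tolerates, compare spare digested and undigested larvae, scoring nerves and cilia separately.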